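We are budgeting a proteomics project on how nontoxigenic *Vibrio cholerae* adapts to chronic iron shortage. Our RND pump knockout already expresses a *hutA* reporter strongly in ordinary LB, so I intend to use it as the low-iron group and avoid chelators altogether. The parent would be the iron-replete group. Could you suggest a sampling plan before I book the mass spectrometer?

Postpone booking until you have compared *hutA*, *irgA*, *tonB1* and *vibF* expression across the parent, the knockout and their *cpxR* deletions. In LB, efflux loss can raise *hutA* through CpxR while other Fur targets hold steady, so you risk labeling an envelope stress proteome as iron starvation.

Keep your proposed groups only if several targets remain elevated without CpxR. If the increase is confined to *hutA* and requires CpxR, sample the parent in iron-limited medium instead. Iron rescue cannot validate the knockout, because supplying iron, like abolishing vibriobactin production, also inactivates Cpx.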